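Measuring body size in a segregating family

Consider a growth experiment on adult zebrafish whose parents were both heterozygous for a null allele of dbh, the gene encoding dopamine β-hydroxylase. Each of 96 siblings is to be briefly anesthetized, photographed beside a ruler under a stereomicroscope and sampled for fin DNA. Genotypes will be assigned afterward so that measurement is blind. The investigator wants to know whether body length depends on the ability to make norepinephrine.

In a blind design, the anesthetic must suit the most sensitive genotype present. Adult dbh homozygotes frequently die after tricaine at the customary 0.16 mg/ml, whereas they survive 0.08 mg/ml. The entire family therefore receives 0.08 mg/ml from the outset. Reducing the dose only after a death sacrifices the animals of interest, and their normal development gives no advance warning.

1. Calculate the stock volume as target concentration × bath volume ÷ stock concentration. A 500 ml bath takes 10 ml of buffered 4 mg/ml stock and 490 ml of system water.
2. Focus the camera and lay out the instruments beforehand to keep exposure brief.
3. Immerse a single fish. Wait for loss of equilibrium and no response to a light tail pinch, with the gill covers still moving steadily. This may take longer than usual.
4. Photograph and clip promptly. An animal that remains responsive should recover unsampled until an alternative is agreed with the veterinarian. Do not add stock, as intermediate concentrations have not been shown to be safe.
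5. Transfer the fish directly to clean system water, and irrigate the gills if ventilation weakens. Observe it until swimming is normal, again later that day and once more the next morning.
6. Genotype every animal, including any that die, and compare deaths and recovery times across genotypes. Of 96 fish, about 24 should be homozygous, with a standard deviation near 4. Losses clustered in that class implicate the procedure.

The lower concentration is a working value from a single laboratory, with no dose-response curve or known mechanism. It does not establish a dose for larvae, prolonged procedures or other anesthetics.

Homozygotes also sometimes die around mating. Subsequent generations are best bred from heterozygotes, and any homozygote that is bred should be handled minimally and checked afterward.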